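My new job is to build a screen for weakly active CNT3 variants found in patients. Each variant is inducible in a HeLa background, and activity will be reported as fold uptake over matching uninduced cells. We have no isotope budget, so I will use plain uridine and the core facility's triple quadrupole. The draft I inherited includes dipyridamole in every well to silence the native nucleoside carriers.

Weak variants need a low control, and dipyridamole might not give me one. It can inflate uninduced uridine enough to halve the ratio, perhaps by trapping uridine the cells already contain. That cause is unconfirmed, and HeLa may behave differently.

Before screening, I will test wild-type CNT3 with no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole, giving each its own substrate-free blanks. I expect nitrobenzylthioinosine to keep controls low, but I will pick the largest induced/uninduced ratio, without blank subtraction. If we move to gemcitabine, I will choose afresh.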